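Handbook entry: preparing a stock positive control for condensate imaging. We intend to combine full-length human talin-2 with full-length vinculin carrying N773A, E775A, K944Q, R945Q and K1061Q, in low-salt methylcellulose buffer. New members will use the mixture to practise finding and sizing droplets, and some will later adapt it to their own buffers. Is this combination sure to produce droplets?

Use the five-mutation vinculin as planned, and expect micrometre-sized droplets under the conditions below. It has both head–tail contacts disrupted, which is known to work with talin-2. The outcome in other buffers is not guaranteed, so adaptations need their own run of these steps.

1. Verify all five substitutions and check on a gel that the protein is full length. Wild type, the D1 fragment and vinculin with one contact intact give no droplets, and N773A/E775A alone will probably fall short.
2. Take talin-2 carrying L435G, which limits cleavage. Check the isoform, because talin-1 produces far less condensate.
3. Attach the fluorophore to talin. SNAP-labelled vinculin can alter condensation on membranes, which matters if the stocks are later used there.
4. Make the working buffer: 10 mM imidazole pH 7.5, 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT, 0.25% methylcellulose (4000 cP), 15 mM glucose, 20 µg/mL catalase and 100 µg/mL glucose oxidase.
5. Account for salt carried in with each protein and equalise it across samples. Salt can open talin and encourage condensation on its own.
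6. Premix the proteins, dilute them into the buffer, and image after one hour at room temperature. Use two or three protein concentrations to find a convenient droplet density.
7. Prepare negative samples with wild type and with the five-mutation protein plus A50I, which cannot bind talin. Droplets in either suggest nonspecific condensation or talin that is already open, so check the buffer and talin stock.
8. Run N773A/E775A in parallel. If it condenses while the negatives remain clear, one disrupted contact suffices in your conditions.

Members moving on to supported bilayers with 5% PI(4,5)P2, or to droplets induced by excess integrin β1D peptide, can use wild-type vinculin there. For the two-protein control, accept and aliquot any batch that gives droplets alongside clear negatives.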